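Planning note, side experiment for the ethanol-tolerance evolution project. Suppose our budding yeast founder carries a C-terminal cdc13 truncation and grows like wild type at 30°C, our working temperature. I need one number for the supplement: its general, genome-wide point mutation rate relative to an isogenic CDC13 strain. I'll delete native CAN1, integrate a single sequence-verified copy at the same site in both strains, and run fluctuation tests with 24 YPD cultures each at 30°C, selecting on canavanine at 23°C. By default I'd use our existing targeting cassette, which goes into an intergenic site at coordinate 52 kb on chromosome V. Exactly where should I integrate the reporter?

The reporter has to stand in for the whole genome, so its location must not respond specially to the genotype. Using the same site in both strains cancels ordinary position effects, but it cannot cancel one that exists only in the mutant.

Cdc13 caps telomeres. When capping is impaired, resection exposes single-stranded DNA that can extend tens of kilobases inward, and this DNA is prone to base damage and error-prone copying. Normal growth at 30°C argues against wholesale uncapping, but allows occasional, repaired episodes. If one cell in a thousand experienced a thousandfold local increase in mutation, the measured rate would double with no visible growth defect.

The existing cassette places CAN1 only 52 kb from the left telomere of chromosome V, about 20 kb further in than the native gene. From memory, the first essential gene lies near 43 kb, so simple terminal deletions should be lethal and would not inflate the resistant count. That does not protect against point mutations in a resected tract that is later filled in. Whether resection reaches 52 kb with this truncation is unknown, and a single ratio from that site could not separate a local effect from a general one.

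The selection conditions are less troubling. Plating at 23°C should ease any temperature-sensitive capping defect, and the mutations being counted arise mainly during growth at 30°C. YPD does not select for loss of CAN1, and deleting the native copy removes it as a recombination partner.

The surviving risk is that the default site would report telomere-proximal mutagenesis as a genome-wide increase, and avoiding it costs only new homology arms. The reporter should therefore go into an intergenic site beside LYS2, at roughly 470 kb on chromosome II and over 300 kb from either telomere, clear of neighbouring promoters and in the same orientation in both strains.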